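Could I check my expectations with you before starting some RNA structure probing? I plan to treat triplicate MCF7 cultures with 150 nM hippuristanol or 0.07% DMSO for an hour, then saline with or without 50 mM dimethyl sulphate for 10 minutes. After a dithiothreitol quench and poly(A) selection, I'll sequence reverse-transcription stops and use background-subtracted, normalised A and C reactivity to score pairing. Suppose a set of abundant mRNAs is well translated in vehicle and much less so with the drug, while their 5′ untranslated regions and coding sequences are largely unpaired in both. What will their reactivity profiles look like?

Dimethyl sulphate reports whether adenine N1 and cytosine N3 are accessible, so the main question is whether translation machinery could protect unpaired bases and make the vehicle samples look folded. That would require contacts covering a substantial fraction of those atoms for much of the labelling period. A ribosome shields about 30 nucleotides from a nuclease, but this small reagent is excluded from far fewer, chiefly the codons paired with tRNA. At roughly one ribosome per 100 to 200 nucleotides, average protection should be only several percent, spread out by movement. Cap-binding and scanning factors likewise make local or transient contacts, largely with the cap and backbone.

Reduced translation could also change mRNA abundance, but these transcripts are abundant, treatment lasts only an hour, and normalisation within each transcript removes differences in overall signal.

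The profiles should therefore show broadly high A and C reactivity across both the 5′ untranslated regions and coding sequences, and should nearly coincide between vehicle and hippuristanol. Individual peaks will vary, with adenines generally exceeding cytosines, and small local differences near start codons are possible. The fall in translation should produce no substantial apparent change in pairing.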